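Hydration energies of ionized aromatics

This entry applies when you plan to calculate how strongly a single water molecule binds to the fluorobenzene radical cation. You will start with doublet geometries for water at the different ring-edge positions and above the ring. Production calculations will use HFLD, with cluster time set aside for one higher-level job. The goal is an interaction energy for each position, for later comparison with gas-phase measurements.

1. Set TightPNO and TCutPNO = 10⁻⁸, and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. Cheaper settings add up to about 0.3 kcal/mol of average error. Purely as precautions, leave out PNO extrapolation and avoid bigger bases for this delocalized ion.

2. Obtain the dispersion with quasi-restricted orbitals (QROs). This is the only term that requires a restricted determinant.

3. Obtain the reference energy from unrestricted Hartree–Fock (UHF). Calculate the complex, then each partner with ghost functions on the other, and subtract both partners from the complex. Add the result to step 2. This is the choice that matters most: for hydrated halobenzene cations, UHF is on average about 0.7 kcal/mol more accurate than the conveniently available QRO energy, and about 0.3 more accurate than restricted open-shell Hartree–Fock (ROHF). The cause is unknown. Do not select ROHF because it works better in MP2, as the ranking differs between the methods.

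4. Write down ⟨S²⟩ for the ion and every complex. If it strays from 0.75 by more than 0.2, also form the ROHF and QRO totals. Heavy spin contamination can turn UHF into the worst reference. That observation has little behind it, and 0.2 is only a prompt to look further.

5. Spend the higher-level job on a representative position, even when step 4 raises no concern. Run DLPNO-CCSD(T) with basis and PNO extrapolation and set all three totals beside it, because good spin values do not ensure that UHF is closest.

6. Read that job's local energy decomposition. HFLD assumes that nondispersive correlation and triples cancel, and no change of reference restores these missing terms.

7. Report the UHF-based values if their error is acceptable. Report a restricted reference instead if it is clearly nearer the benchmark. If all three are off, or the triples leave a large nondispersive term standing, recalculate the positions with full DLPNO-CCSD(T).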